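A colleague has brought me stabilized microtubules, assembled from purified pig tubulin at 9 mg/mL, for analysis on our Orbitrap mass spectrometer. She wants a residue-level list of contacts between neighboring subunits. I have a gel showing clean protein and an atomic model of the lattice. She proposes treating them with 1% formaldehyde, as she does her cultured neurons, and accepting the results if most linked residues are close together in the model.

I need the lattice to survive the chemistry, and her recipe puts that at risk. Outside cells, 1% formaldehyde can disorder assemblies and aggregate their subunits in 10 minutes. Her check could easily miss this, because a large majority of links can fit the model even in damaged material.

I'll use the NHS ester BS³, which at 1-10 mM should leave overall structure alone for as long as an hour. I'll make it up at the last moment in amine-free buffer around pH 7.4. The molar excess is mM reagent times kDa protein divided by mg/mL protein, so 1 mM with a 100 kDa dimer at 9 mg/mL is about 11-fold. I'd use less if we diluted the sample. My first condition will be 30 minutes, ended with 50 mM Tris, pH 8.

If she must have formaldehyde, I'll allow 0.1% for 10-20 minutes, followed by 500 mM Tris, pH 8. We should expect severalfold fewer identifications, and I'd change reagent before pushing the dose or time.

Next comes a pilot time course with an untreated control. A denaturing gel, with any formaldehyde samples left unheated, will show me the mildest condition that links enough subunits.

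The spectrometer cannot vouch for shape, so I'll also get small-angle X-ray curves. For backgrounds, I'll pellet an untreated aliquot, cross-link its supernatant identically and subtract that signal at matching times. Any condition that washes out the control's oscillations or adds intensity below q ≈ 0.5 nm⁻¹ is out. A q⁻⁴ rise would point to big, compact aggregates.

I'll digest that treated supernatant too. Links appearing there could come from unassembled tubulin, so I'll set them aside before testing the remainder against a Cα limit of roughly 30 Å.

Experience with filaments is thin, which makes our own control decisive. I can't count on glutaraldehyde, methanol-free formaldehyde or a gel filtration cleanup as a way out. Even matching curves will establish only overall shape, leaving function untested.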